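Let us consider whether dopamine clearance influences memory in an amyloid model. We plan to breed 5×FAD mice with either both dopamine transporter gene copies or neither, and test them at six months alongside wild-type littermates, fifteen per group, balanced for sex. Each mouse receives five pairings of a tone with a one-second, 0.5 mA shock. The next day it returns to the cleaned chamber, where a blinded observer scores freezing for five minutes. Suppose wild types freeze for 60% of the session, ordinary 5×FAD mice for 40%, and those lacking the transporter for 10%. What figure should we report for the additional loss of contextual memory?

The subtraction gives 30 percentage points, but calling that memory loss assumes that all three groups are equally able to express fear by keeping still. Mice lacking the dopamine transporter clear dopamine very slowly and are markedly hyperactive, especially in a test chamber. One could remember the shock perfectly well and still barely freeze. That effect is large enough to plausibly explain the whole fall from 40% to 10%, and blinded scoring cannot remove it.

Your design also lacks transporter knockouts without the 5×FAD transgenes, so you cannot tell whether the drop has anything to do with amyloid. Those mice might freeze just as little.

I would report 30 percentage points less freezing, and give no figure for additional memory loss, because these data cannot supply one. Add the knockout-only littermates, and record pre-shock activity, shock reactivity, immediate post-shock freezing and behaviour in a different context. Poor freezing straight after the shocks would point to a problem with expression or acquisition rather than retention. To estimate memory itself, use a readout less dependent on immobility, such as conditioned autonomic responses in the trained versus a neutral context, with unshocked controls for each genotype.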